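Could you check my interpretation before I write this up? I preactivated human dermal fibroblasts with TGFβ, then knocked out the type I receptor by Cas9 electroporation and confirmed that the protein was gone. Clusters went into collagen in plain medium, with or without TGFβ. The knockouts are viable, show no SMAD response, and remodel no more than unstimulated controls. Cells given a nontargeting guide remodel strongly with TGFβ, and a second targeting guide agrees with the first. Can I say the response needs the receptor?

This pattern arises when activated fibroblasts still need receptor signaling to remodel strongly. Interpretation gets harder when the block comes from a kinase inhibitor, because a high dose of LY2109761 can itself drive remodeling through MEK–ERK while SMAD stays silent. That calls for a titration and drug-only wells. You removed the receptor genetically and used plain medium, so there is no inhibitor to stimulate anything. Go ahead with the usual comparison of TGFβ responses in knockout and control cells across independent experiments, and report that the response requires the receptor.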